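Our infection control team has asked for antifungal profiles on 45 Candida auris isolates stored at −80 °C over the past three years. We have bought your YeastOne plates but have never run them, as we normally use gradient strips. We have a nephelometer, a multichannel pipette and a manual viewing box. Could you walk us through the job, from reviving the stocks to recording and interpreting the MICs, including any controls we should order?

Allow about two weeks, with a small practice run followed by batches of 10 to 15. Order C. parapsilosis ATCC 22019 and C. krusei ATCC 6258 for every run, plus YeastOne broth, sterile water tubes, reservoirs and enough spare plates for QC and repeats. A few CDC AR Bank C. auris strains, including an echinocandin resistant FKS1 mutant and a wild type, are also worthwhile.

Work in a safety cabinet with a disinfectant effective against C. auris, such as bleach. Scrape each frozen stock onto Sabouraud agar without thawing it, incubate at 35 °C for 24 to 48 hours, then subculture for another 24 hours. Check purity and confirm identity.

Suspend several colonies in water, vortex well and adjust to 0.5 McFarland, letting any clumps settle first. Within 15 minutes, transfer 20 µL into 11 mL broth and dispense 100 µL per well. Plate 10 µL from the growth control well, expecting roughly 15 to 80 colonies. Seal and incubate at 35 °C in air, stacked no more than three high.

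Read at 24 hours, provided the growth control is pink, and reincubate if it is still blue or faintly purple. The MIC is the first purple or blue well, or, with trailing azoles, the first showing clearly less colour change than the control. Unlike strips, you normally read colour rather than growth. Photograph the plates, use a second reader initially, and repeat any with skipped wells, contamination or failed QC.

With caspofungin, ignore paradoxical pink wells above the MIC. If that whole row is pink, inspect the well bottoms and take the lowest concentration with about 50% less growth than the control, since inhibited cells can still turn the dye. This is subjective and off label, so check it against sequenced strains and keep reading the other drugs by colour.

Record the MICs with lot numbers, reading times and the endpoint used. CDC tentative resistance breakpoints are fluconazole ≥32, amphotericin B ≥2, caspofungin ≥2, and micafungin and anidulafungin ≥4 µg/mL, but check for updates. Report other drugs as MICs only.

Expect frequent fluconazole resistance. YeastOne can overcall amphotericin B resistance, so cross-check with your strips and refer discrepancies. Rely on micafungin and anidulafungin over caspofungin, and refer isolates above 0.25 µg/mL for either for FKS1 sequencing. That is only a provisional screening value, but the breakpoints miss some mutants. Finally, tell infection control that matching profiles do not prove transmission, which needs genome sequencing.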